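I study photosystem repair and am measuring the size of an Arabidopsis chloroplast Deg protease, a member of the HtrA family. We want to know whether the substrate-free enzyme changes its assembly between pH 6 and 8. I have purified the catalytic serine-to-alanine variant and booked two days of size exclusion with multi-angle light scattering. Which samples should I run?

Run the wild-type protease at every pH, with your variant beside it for comparison. Disabling the catalytic serine can raise an HtrA's subunit count, so a transition measured only in the variant might not belong to the natural enzyme. This concern comes from a single bacterial protein, and your paired runs will test it in the plant one. Stripping bound peptides is no substitute, because any structural effect of the alanine would persist.

Give both constructs the same tag and termini, and purify them without denaturant. Establish that the wild type cuts β-casein, and check by gel that it stays whole in each buffer for the length of a run. Equilibrate substrate-free samples at pH 6, 7 and 8, then inject matched loads, starting with 10, 50 and 200 µM if solubility allows. Divide each measured mass by the chain mass, and reinject separated peaks to detect slow exchange.

Many HtrAs really are trimers or larger, so assume no particular number. Wherever the two proteins disagree, follow the intact wild type. If it degrades, treat that condition's assignment as provisional.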